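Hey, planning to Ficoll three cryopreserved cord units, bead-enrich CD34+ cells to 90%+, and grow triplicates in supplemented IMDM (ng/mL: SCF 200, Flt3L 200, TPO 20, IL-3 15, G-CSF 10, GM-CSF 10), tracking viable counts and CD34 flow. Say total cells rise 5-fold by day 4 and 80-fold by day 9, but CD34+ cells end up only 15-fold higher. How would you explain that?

Your cells are differentiating as they divide, so most of the progeny have lost CD34. Starting at 90% purity, every 100 cells include 90 that are CD34+. By day 9 you have 8,000 cells, of which 1,350 are CD34+, or about 17%. The progenitor pool has really grown, but its maturing descendants have grown much faster.

That fits your cocktail. SCF, Flt3L and TPO support early progenitors, while IL-3, G-CSF and GM-CSF drive strong proliferation along with myeloid maturation. On flow, you should see CD34 slide from bright through dim to negative. The timing fits too: 5-fold by day 4 is about 2.3 doublings, including the lag while mostly quiescent cells enter cycle, and the next 16-fold is four doublings in five days, or roughly 30 hours each.

I did wonder about freeze-thaw injury holding back the CD34+ cells, but it would have to keep suppressing them while their own offspring thrived. Cord blood progenitors generally recover well from freezing, and the losses fall mainly in the first day or so. Since nearly everything in the well descends from the same CD34+ input, losing some founders would lower both fold expansions together and wouldn't open a fivefold gap between them. An 80-fold rise also shows that the survivors are growing well.

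I'd report it as a healthy 15-fold expansion of CD34+ cells, with the myeloid differentiation you'd expect in that medium.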